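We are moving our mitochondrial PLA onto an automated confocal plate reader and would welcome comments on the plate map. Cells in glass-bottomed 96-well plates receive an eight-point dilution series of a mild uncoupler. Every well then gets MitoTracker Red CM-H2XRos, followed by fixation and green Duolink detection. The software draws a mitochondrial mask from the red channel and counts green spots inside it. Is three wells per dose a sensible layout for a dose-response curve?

Your uncoupler changes membrane potential, so MitoTracker uptake is likely to vary along the very axis you are plotting. This dye can reduce PLA spot numbers, and it also defines your mask. Both could bend the curve, however many wells you use.

At each dose, assign dye-free wells for counting and neighboring wells for localization. Keep antibody omission controls dye-free too. Load the localization wells with 500 nM for 30 minutes, then fix and process the plate together.

Drop the red mask from counting. Project stacks covering whole cells, use one control-based threshold, and divide spots by nuclei. Inspect single planes in stained wells for mitochondrial overlap. Measure content by immunofluorescence in additional wells, and if it varies, also plot mean dye-free counts over mean content per cell.

Support for the interference is slim and gives no magnitude. Before merging the wells, calculate 1 − (stained/unstained spots per cell) at every dose with identical imaging and no mask. Merge only if losses are small relative to the response and similar throughout.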